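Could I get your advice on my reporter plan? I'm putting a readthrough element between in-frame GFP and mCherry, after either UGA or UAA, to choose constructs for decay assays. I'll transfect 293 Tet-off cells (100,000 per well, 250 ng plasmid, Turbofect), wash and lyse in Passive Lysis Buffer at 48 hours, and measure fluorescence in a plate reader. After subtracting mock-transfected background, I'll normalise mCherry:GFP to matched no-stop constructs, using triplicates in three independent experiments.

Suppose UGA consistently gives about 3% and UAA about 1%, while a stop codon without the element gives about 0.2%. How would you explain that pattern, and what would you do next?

It looks as though the element stimulates readthrough roughly fifteenfold at UGA and fivefold at UAA over your control, with UGA higher because it terminates less efficiently. Could fluorescence mislead you? It is less sensitive than luciferase, so 0.2% may be near background, making those fold changes approximate. But noise would not reproducibly give 1% and 3%, and the matched no-stop constructs cancel differences in brightness and maturation. UGA and UAA also yield nearly identical fusion proteins, so any remaining distortion is shared. The pattern holds. I would take both into decay assays as higher and lower readthrough reporters, alongside the element-free and no-stop controls, measuring half-lives after doxycycline shut-off.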